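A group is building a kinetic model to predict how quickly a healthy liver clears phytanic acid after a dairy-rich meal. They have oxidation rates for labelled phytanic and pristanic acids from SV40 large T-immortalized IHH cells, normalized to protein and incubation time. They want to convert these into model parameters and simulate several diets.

Remeasure in HepG2 or control skin fibroblasts before fitting, and confirm punctate thiolase staining. The reasoning follows the enzyme.

1. Measured α-oxidation requires phytanoyl-CoA hydroxylase inside peroxisomes.
2. The hydroxylase, like thiolase, gets there through the PTS2 import receptor PEX7.
3. IHH lacks PEX7, so its rate would make healthy clearance look far too slow.
4. Pristanic acid oxidation and catalase import bypass PEX7, so neither validates that rate.

Plasmalogen synthesis also needs PEX7. If you model it, use fibroblasts, since HepG2 levels can be very low and need measuring first.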